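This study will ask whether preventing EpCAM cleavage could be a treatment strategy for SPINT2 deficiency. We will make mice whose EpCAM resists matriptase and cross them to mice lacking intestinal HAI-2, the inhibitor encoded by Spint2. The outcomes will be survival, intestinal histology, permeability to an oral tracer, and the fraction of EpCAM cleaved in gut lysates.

The test allele will be R80Q, which removes roughly four-fifths or more of the excess cleavage. We exclude R80A/R81A because it is null-like by itself, killing at two to three weeks despite normal protein abundance and localization.

After confirming resistance in cells, we will compare homozygotes with wild-type littermates, EpCAM knockouts and intestinal matriptase knockouts, following survival and examining the gut at three weeks. The outcomes must separate the two knockouts. We expect a milder leak, colonic damage and a lifespan of two to three months from R80Q.

The rescue analysis will include tissue blots, since some cleavage persists, and a matriptase-deletion arm. Mice lacking intestinal HAI-2 die at about a week even with R80Q, whereas also deleting intestinal matriptase gives about three weeks.

Why does the double mutant fare so badly? The cause has not been determined. It may block a necessary cleavage more completely, or it may subtly distort the loop. A single substitution is sensible in either case, so crosses will proceed with R80Q once our line proves distinct from the EpCAM knockout.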